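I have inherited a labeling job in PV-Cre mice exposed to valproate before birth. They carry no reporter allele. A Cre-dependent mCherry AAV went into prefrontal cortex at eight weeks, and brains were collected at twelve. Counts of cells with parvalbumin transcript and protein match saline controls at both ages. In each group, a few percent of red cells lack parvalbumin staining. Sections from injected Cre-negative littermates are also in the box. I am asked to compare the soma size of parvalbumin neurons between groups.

I will outline cells positive for both mCherry and parvalbumin, blind to treatment, and calculate a mean soma area for each mouse. That is the usual selection, and it fits the question.

When would it mislead me? If a treatment has recently silenced the driver gene, affected neurons can still contain Cre and activate a virus despite having no detectable marker. Dropping them would discard part of the effect, and I would need Cre staining at the injection age to learn which cells had been accessible. Here, however, transcript and protein counts match controls at injection and at collection. There is no lost population to recover, and the small marker-negative share is the same in both groups.

I can therefore treat those few cells as ordinary background from imperfect driver specificity, staining or leak. I will look over the Cre-negative sections as usual and report the excluded fraction. Four weeks is adequate for AAV expression. Then I will sample matching layers and compare groups, with the mouse as the unit of analysis.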